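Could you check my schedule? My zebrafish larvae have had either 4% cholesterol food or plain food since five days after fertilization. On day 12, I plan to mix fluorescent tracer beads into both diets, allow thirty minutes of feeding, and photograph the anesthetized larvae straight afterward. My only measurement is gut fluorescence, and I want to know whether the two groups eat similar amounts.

Keep your schedule. Larvae on this diet need about 48 hours without food when the aim is to count opaque livers, since many affected livers still look clear in recently fed animals. You are measuring the meal itself, and waiting would let the tracer pass out of the gut. Use the same bead concentration in both foods, stagger the tanks so that each gets the same feeding time, then rinse and image promptly at a fixed exposure. Subtract the background from larvae given unlabeled food and compare diets across replicate tanks.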